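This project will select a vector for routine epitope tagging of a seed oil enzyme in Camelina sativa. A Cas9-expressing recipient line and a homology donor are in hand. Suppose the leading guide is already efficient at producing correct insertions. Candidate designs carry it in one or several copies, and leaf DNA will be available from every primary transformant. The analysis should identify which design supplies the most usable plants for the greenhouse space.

The primary outcome will be the number of plants with a precise allele divided by all transformants screened. An allele qualifies only when primers placed outside both homology arms yield the correct full-length product. Single-junction PCR will shortlist plants but will play no part in ranking designs, because one correct end does not establish that the other is correct.

This choice matters because of what happens in Arabidopsis at ROS1. There, raising an effective guide from one cassette to three or four depresses precise knock-in severalfold, yet the junction-positive share remains high. Findings are mixed across laboratories, and Camelina is a different species, so we will test the response directly.

One-copy and three-copy vectors will share the same donor and be transformed into the recipient line in parallel batches. Sampling will begin at several hundred primary transformants per vector and expand if precise events fall below a few percent. Both PCR rates will be reported separately. The one-copy vector will be our working design unless the primary outcome favours three.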